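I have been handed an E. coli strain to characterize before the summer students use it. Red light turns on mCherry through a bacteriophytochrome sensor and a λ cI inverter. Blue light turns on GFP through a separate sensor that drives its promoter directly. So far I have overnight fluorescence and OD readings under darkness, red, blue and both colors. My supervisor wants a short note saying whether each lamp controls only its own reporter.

My first thought was that mCherry would take ribosomes from GFP, making blue alone the clean reference. But mCherry is off in that condition because the cell is making cI, which can depress even a circuit with no designed cI target.

So I will list the repressor first. It should be high in darkness and blue alone, and low under red or both colors. I therefore expect red to raise GFP, despite the extra protein.

Holding blue fixed, I will divide background-corrected GFP per OD with red by the same quantity without red. Above one points to suppression associated with cI, below one points to burden, and near one could mean independence or cancellation. I will use several blue levels, since strong blue may trip the red sensor.

Then I need the same red sensor without its inverter. If GFP stops following red, the inverter is implicated. That strain responds backwards and may make much less mCherry, so burden is unmatched. The evidence for this effect is narrow, so I must measure its size myself.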